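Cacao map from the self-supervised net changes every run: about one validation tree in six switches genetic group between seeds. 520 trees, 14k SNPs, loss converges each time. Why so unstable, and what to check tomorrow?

Most likely 520 trees leave the network free to find many equally good layouts, with admixed trees falling either side of group boundaries. Check in this order:

- Rule out scoring artefacts by assigning from nearest labelled neighbours within each run, with augmentation and dropout off. Rotation is harmless.
- Compare switchers with ADMIXTURE results. If their largest ancestry share is below about 70%, report proportions instead.
- If unmixed trees also switch, suspect memorisation or cramped output. Collapse clones and try ten dimensions. Contrastive views made by masking alone can place new trees poorly, so try shifting calls by one allele at a rate drawn per view from 0 to 99%, then masking 20 to 60%. Replace any triplet loss with InfoNCE, which is less noisy.

Compare five seeds on one fixed split. If they still disagree, take their majority vote or use 10 to 20 PCs, which are hard to beat at this sample size.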